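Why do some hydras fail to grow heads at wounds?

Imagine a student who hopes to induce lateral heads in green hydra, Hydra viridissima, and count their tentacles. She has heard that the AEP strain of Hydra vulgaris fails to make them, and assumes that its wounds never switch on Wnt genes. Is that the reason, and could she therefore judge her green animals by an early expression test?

In H. vulgaris, impalement induces Wnt genes in AEP, Basel and 105 alike, yet only the latter two form ectopic oral structures. Stronger body-column inhibition and a weaker or shorter wound response remain possible explanations.

She should therefore judge green hydra by its tentacles. She should remove heads and feet from about 30 green and 30 Basel polyps, impale them transversely for 12 hours alongside intact controls, and count on day four. If green hydra responds, she uses it. If only Basel does, she switches. If neither does, she checks technique and culture.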